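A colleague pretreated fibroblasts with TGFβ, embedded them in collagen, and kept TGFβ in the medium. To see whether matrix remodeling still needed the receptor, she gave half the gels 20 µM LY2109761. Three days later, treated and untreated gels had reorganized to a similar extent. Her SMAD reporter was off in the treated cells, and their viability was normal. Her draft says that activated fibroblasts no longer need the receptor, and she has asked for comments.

The drug may be causing this remodeling. LY2109761 can suppress remodeling near 2 µM yet induce it through MEK–ERK at 20 µM, with SMAD silent and cells alive, so neither of her checks excludes this. She should measure remodeling at 0.25, 0.74, 2.2, 6.7 and 20 µM, with and without TGFβ, against matched vehicle. Suppression that disappears at higher doses, together with remodeling above baseline from drug alone, implicates the inhibitor. These concentrations rest on one culture system, so her own curve should decide the dose and the conclusion.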